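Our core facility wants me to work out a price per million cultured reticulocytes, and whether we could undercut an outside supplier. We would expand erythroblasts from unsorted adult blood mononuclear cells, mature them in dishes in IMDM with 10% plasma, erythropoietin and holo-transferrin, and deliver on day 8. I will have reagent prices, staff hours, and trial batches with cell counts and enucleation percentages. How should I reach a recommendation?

Ordinarily I would divide batch cost by the trial yield, but that treats the output in IMDM as all these cells can give. Despite the plasma, only around a quarter will be enucleated at delivery. In human plasma-like medium (HPLM), I can expect more than half, from a larger population. With the denominator at least doubling, my recommendation could reverse.

So I need trial batches shared between the two bases, with the same supplements, seeding density and feeds. Yield is the cell count, excluding extruded nuclei, times the CD235a-positive, DRAQ5-negative fraction. Price per million is each medium's full batch cost divided by its yield in millions.

I'll also run and cost HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. That recipe needs no insulin or heparin, and erythropoietin can stop after the first three days.

IMDM may or may not catch up with longer culture, but we deliver on day 8. I'll confirm the HPLM yield with other donors and use that price against the supplier's.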